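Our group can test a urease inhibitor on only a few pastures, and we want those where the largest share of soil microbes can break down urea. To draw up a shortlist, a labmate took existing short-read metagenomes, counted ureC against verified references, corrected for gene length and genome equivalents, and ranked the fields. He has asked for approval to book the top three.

Hold the booking until ureA and ureB support the ranking. Fragments of other proteins can score as ureC despite verified references. Such background can inflate a marker by an order of magnitude and put the wrong fields first.

Calculate each subunit's prevalence as length-corrected hits, divided by copies per carrier, divided by the average length-corrected hits of universal single-copy genes. Look for ratios near one, the same taxa behind each gene, and consistent differences between pastures. Where one subunit is in excess, recount using only lineages found for all three, then shortlist fields that remain high throughout.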